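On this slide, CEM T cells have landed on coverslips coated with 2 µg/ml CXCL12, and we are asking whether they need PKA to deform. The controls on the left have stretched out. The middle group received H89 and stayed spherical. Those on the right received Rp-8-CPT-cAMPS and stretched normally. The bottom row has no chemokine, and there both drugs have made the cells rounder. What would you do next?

I would coat new coverslips at 0.5 µg/ml and keep the drug concentration exactly the same. Provided controls still deform, three- to fourfold less stimulus can reveal inhibition that you would otherwise miss.

Here is why. H89 fights ATP for its site, but the Rp compound fights cAMP. The bottom row suggests it wins at rest. Add plenty of chemokine and it can lose. You may object that CXCR4 couples to Gi. It does, yet in these cells CXCL12 raises cAMP within seconds, at least partly through calcium. Blame H89's poor selectivity now, and you may throw away the right kinase.

Measure each group's change from its own resting roundness, and show both doses. Before naming PKA, also require that its activation precede deformation and that Ht31, which disrupts its anchoring, block the full-dose response.

Competition remains an inference, drawn mainly from drugs in this one line. Check it by watching a PKA biosensor under strong stimulation with antagonist present. If cells deform while PKA stays silent, other targets deserve your attention.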